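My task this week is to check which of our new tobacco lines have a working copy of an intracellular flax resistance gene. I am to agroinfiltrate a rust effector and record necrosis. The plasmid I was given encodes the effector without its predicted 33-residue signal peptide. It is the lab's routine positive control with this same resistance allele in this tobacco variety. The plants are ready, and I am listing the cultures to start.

Removing 33 residues would worry me in an untested effector, since a distant predicted cut can take away residues needed for recognition. I would then compare full length with several shorter deletions. But this exact plasmid already serves as our positive control with the same allele and variety, so it retains what recognition requires. One effector construct is enough. I'll infiltrate it beside empty vector on each line, and test untransformed plants with and without the co-delivered resistance gene. Provided those controls behave, lines with repeatable, effector-specific necrosis pass.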